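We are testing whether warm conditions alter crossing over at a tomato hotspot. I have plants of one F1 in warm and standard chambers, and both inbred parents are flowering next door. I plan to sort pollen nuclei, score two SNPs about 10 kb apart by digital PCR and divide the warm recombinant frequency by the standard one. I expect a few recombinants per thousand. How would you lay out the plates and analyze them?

Give every plate a third sample, made by mixing pollen from your two parents before extracting nuclei. It cannot contain real crossovers between your SNPs, so it reveals how often the assay invents them. That may happen as often as true recombination, making a temperature effect look smaller than it is.

1. Pilot the probes and replace any that resolve the alleles badly.
2. Begin with 1,000–2,000 nuclei in each 26,000-partition well. Allow for only about one in five yielding a genotype, and sample the mixture as deeply as the hybrids.
3. Calculate recombinants per genotyped nucleus for warm (W), standard (S) and mixed (M) pollen.
4. Report both W/S and (W − M)/(S − M).
5. Resample all three counts to obtain an interval. If S − M could be zero, collect more nuclei before quoting a corrected fold change.

These working figures come from rice and do not hold in every laboratory. Measure your own yield and background, and compare the corrected standard rate with an F2 population, allowing two meioses per plant.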